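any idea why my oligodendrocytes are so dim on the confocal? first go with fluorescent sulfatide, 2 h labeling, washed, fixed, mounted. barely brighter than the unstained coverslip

My best bet is that you lost the lipid during fixing or mounting, since aldehydes don't lock it in place. To check, label two coverslips and image one live, then the other after fixation and again after mounting, all at the same settings. If the live cells are bright, processing is the culprit. If they're dim too, work through causes 2 to 4.

1. Processing extracted the probe. Methanol, acetone and Triton strip lipids, and glycerol-based or hardening mountants can redistribute them. Fix in 4% methanol-free formaldehyde for 10 to 15 minutes, skip permeabilization, and image in PBS the same day.

2. Too little reached the cells. Sulfatide aggregates and sticks to plastic, and serum competes for it. Dry an aliquot in glass, redissolve it in a little warm ethanol or DMSO, and vortex it into serum-free medium containing equimolar fatty-acid-free BSA. Start at 5 µM with under 0.5% solvent. Two hours should be enough, although long-chain analogues load less readily. Leave out B27 or Sato supplement during labeling, as both contain albumin. If uptake stays low, try FuGENE HD instead of BSA, since sulfatide is anionic and can be delivered like DNA. Per 35 mm dish, dissolve 5 nmol in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and add to the medium for 6 hours at 37 °C. The gain in oligodendrocytes is uncertain, so compare brightness and viability with BSA, and check that label reaches perinuclear vesicles.

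3. The washes removed it. BSA and serum pull short-chain analogues back out of the plasma membrane, so use three gentle rinses in plain HBSS.

4. The settings are wrong or the dye is bleaching. Image a drop of labeling medium, which should be clearly fluorescent. If your dye is NBD, excite at 458 or 488 nm and collect around 500 to 600 nm. It fades quickly, so focus in transmitted light, keep the laser low, and open the pinhole to about 2 Airy units.

If it's still dim, try BODIPY FL C5-ceramide as a positive control. Bright Golgi staining would point to your sulfatide stock or its delivery. If only live cells hold the signal, do the experiment live in glass-bottom dishes. And if you just need to see endogenous surface sulfatide, O4 antibody staining is easier, though it also recognizes some related lipids.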